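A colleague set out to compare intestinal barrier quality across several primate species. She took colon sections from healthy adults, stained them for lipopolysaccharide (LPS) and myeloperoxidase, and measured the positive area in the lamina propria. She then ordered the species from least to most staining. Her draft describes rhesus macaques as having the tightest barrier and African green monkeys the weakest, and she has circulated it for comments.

The ranking should be withdrawn. These stains register retained material and resident cells along with leakage. Healthy green monkeys can stain like some chronically SIV-infected rhesus despite having sound epithelium and almost no LPS in distant nodes. Her values are best used as separate baselines against which to judge disease in each species. To assess the barriers, she should trace claudin-3 staining, calculate 100 × damaged length / total length, and examine axillary nodes for LPS and E. coli. Heavy colonic staining with a continuous lining and clean nodes indicates containment.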